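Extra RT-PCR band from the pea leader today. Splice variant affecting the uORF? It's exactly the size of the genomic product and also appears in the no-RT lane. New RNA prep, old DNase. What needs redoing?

That is almost certainly genomic DNA carried over in the new prep, with the old DNase the likely culprit. A retained intron would give the same size, but would need reverse transcription to show up. Redo the DNase treatment and the cDNA. The RNA itself should be fine to reuse if its rRNA bands look intact.

- Treat 1 to 2 µg of RNA with fresh DNase and fresh buffer, typically 1 unit per µg for 30 minutes at 37 °C. Keep the RNA below about 200 ng/µl so that digestion goes to completion.
- Remove the enzyme with a column or inactivation resin, or add EDTA before heating as the kit directs, since heating with magnesium fragments RNA.
- Make matched plus-RT and no-RT reactions from the same treated tube.
- Repeat the PCR at the same cycle number, ideally 30 to 35, alongside water and genomic DNA controls. Include an earlier clean cDNA if there is one, and set up the genomic tube last.

If the band disappears from both sample lanes while the spliced product remains, the matter is settled and the uORF work can carry on with the existing leader model.

If it appears in the water control, the PCR reagents have picked up genomic DNA or old amplicon, so replace the water, primer dilutions and master mix. If the water is clean but the no-RT lane stays positive, digest a second time, or re-extract from less tissue with an on-column DNase step.

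Only a band that persists with RT while the no-RT lane is clean would be worth pursuing as intron retention. In that case, confirm it in oligo(dT)-primed cDNA and sequence it to see what happens to the uORF, bearing in mind that it could still be unspliced pre-mRNA.

Any qPCR already run on this prep also needs repeating if its primers can amplify genomic DNA.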